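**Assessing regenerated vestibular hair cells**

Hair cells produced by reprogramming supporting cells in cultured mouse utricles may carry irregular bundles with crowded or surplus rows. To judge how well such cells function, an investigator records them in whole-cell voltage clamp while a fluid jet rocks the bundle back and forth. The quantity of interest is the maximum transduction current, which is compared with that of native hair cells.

Stronger oscillation is an unreliable route to this maximum, since a crowded bundle may split while some channels remain unrecruited. Instead, select a harmless amplitude and present two equal bursts with an excitatory step between them. Start the step near a quarter of peak drive, raising it cautiously until the second response levels off. A second-to-first ratio of peak-to-peak currents above one suggests that oscillation alone misses current. Report the ratio and the largest reproducible response. Because the scant evidence comes from immature cochlear cells, verify in utricles that repetition alone produces no gain.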